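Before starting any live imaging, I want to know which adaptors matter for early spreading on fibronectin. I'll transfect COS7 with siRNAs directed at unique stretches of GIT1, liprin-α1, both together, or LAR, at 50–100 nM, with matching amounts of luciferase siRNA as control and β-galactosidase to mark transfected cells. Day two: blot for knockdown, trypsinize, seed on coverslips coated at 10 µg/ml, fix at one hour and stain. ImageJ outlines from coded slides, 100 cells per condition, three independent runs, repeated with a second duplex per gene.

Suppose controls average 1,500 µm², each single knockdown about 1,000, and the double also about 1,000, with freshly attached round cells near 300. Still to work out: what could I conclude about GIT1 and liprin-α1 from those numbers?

Let's subtract the 300 µm² that a cell covers just by landing. Controls gain 1,200 µm² in the hour, averaging roughly 20 µm² per minute, while each single knockdown gains 700, or 58% as much. If GIT1 and liprin-α1 acted independently, we would expect the double to reach about 710 µm² with multiplying effects, or 500 with additive losses. We see 1,000.

Could we have run out of range? The double sits 700 µm² above a round cell, and both predictions are above that floor too, so we had room to see a further defect. Controls might be approaching full spread by an hour, but that would tend to understate the single defects, and would not hide further slowing in the double.

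Could each knockdown be weaker in the double, because the duplexes share the dose or compete for silencing machinery? For independent effects to land at 1,000, each would need to leave about 76% of spreading, so each defect must shrink from 42% to 24%. Even half of 50–100 nM is usually near saturating. Competition is possible, but our blots should reveal a loss of depletion that large, and the coincidence would have to recur with the second duplexes.

Could untransfected cells set a shared limit? We would need nearly 60% of scored cells to be unaffected, with the rest completely round. Selecting β-galactosidase-positive cells makes that unlikely, and two such populations would be obvious in our outlines.

With comparable depletion on the blots, we can conclude that GIT1 and liprin-α1 are each needed for efficient early spreading on fibronectin, and that their non-additive effects support action in a common pathway. Losing either or both costs a third of the final area, or about 40% of the area gained. The numbers do not establish their order or direct binding, but they justify taking both into live imaging.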